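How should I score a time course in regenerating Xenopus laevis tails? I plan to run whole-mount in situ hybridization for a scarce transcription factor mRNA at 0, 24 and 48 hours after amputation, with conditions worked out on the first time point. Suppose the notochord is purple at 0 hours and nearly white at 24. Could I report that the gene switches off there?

**Best answer:** Such a series can arise because conditions that stain a freshly cut notochord can miss scarce transcripts after healing, though the evidence is qualitative. Fix 24-hour tails, then cut the healed tip off half. Stain both groups with antisense and sense probes, including fresh cuts to confirm the run worked. Matching sense staining means background. If both groups stain specifically, keep your protocol. If both are faint, try longer development before considering a decline. If only recut notochords stain specifically, access is limiting, so open your samples after fixation and score those.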